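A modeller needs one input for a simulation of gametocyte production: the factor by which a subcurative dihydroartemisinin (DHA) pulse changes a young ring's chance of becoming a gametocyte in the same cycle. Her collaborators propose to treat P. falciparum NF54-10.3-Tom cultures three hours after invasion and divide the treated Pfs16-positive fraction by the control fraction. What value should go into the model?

A stained fraction arises from two counts, the positive cells S and the parasites still detectable N. The proposed factor is therefore (S treated / S control) × (N control / N treated), with both counted per red cell. Equating this with conversion assumes that staining tracks converts, and N tracks starting rings, equally in both arms. That is unsafe here, since DHA raises S/N while reporter and Giemsa counts stay about level. The model would inherit an unconfirmed increase.

Start instead from P, the total parasitaemia on day 1, after washout and before schizont rupture. Adding 50 mM N-acetylglucosamine from day 1 prevents further generations. If a fraction c converts and a fraction v of converts is recognisable on day-4 Giemsa smears, gametocytaemia is G = P × c × v.

Taking v as 1 gives percentage conversion = 100 × G/P. This step is assumed, because artemisinins can kill young gametocytes. A gexp02 reporter line read 30–40 hours after invasion helps separate such loss from conversion.

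Enter (G/P treated) / (G/P control) in the model, and supply G too, so that any effect of a shrinking P is visible.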